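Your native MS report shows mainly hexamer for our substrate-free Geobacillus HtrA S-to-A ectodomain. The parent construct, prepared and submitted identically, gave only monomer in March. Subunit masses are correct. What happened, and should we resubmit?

Most likely both results are right. The S-to-A mutation can turn a monomeric HtrA ectodomain into mostly hexamer, though why is uncertain. The substitution itself may favour assembly, or the mutant may retain expression-host peptides that the active parent digests. Subunit masses would be correct either way. Higher concentration or gentler spray conditions are less likely causes.

For the resting state, you needn't resubmit. Confirm that the parent is intact, active and monomeric by gel filtration, then report monomer, with the hexamer as mutant-associated. Resubmit if you need the cause:

1. Compare the hexamer mass with six times the subunit mass. Excess mass or broad peaks would suggest cargo, which LC-MS of an acid-denatured aliquot can confirm.
2. Strip a portion with 6 M guanidine, on nickel resin if it's His-tagged, then refold and gel filter.
3. Send stripped mutant, untreated mutant and fresh parent at matched concentrations for a same-day dilution series.

If you find peptide and stripping restores monomer, it was the likely cause, but recheck after a few days because hexamers may re-form slowly. If peptide-free mutant stays hexameric beside monomeric parent, suspect the substitution itself.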